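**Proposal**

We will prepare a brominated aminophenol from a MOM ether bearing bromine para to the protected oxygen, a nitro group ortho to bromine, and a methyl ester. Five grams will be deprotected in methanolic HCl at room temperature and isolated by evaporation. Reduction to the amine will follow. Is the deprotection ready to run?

**Review**

I paused over exposing an aryl bromide to acid, since a reagent can alter a second susceptible group and leave near copies of the product. With bromine para to an emerging phenol and ortho to an amino group, HCl can remove it or substitute chlorine. Such rings call for HBr, made from acetyl bromide in methanol, and isolation as the hydrobromide.

That reaction, however, needs a very electron-rich ring, probably so that the brominated carbon can be protonated. At this stage your nitrogen is still a nitro group, which withdraws electrons strongly, as does the ester. The donating amine appears only afterwards.

There is therefore no reason to change acids. Stir in methanolic HCl as proposed, follow the starting material by TLC until it is consumed, and evaporate to obtain the bromophenol.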